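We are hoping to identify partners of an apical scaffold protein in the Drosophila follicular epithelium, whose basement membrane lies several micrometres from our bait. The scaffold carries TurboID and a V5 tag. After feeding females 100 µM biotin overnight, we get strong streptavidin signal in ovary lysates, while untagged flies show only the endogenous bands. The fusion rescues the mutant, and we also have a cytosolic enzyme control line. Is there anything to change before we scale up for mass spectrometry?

The usual approach is to keep a working labelling recipe, check the controls and proceed to enrichment. Its flaw appears when the enzyme is a peroxidase such as HRP. In tissue, excess radicals can label matrix micrometres away while negative controls stay clean, so substrate or reaction time must be reduced until biotin and bait coincide.

Your enzyme, however, is TurboID. It is a ligase that activates biotin using ATP and produces no radicals. The nearby basement membrane therefore gives you no reason to run that titration. Go ahead with your present feeding conditions.

1. Stain a few ovaries for V5 and biotin as a routine check of expression, localisation and activity. Confirm that the cytosolic control is expressed in the same cells at a broadly similar level.
2. Raise bait, cytosolic control and untagged flies together, with at least three independent replicates each. Match their ages and feed them identically, so that differences reflect the construct.
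3. Dissect into cold buffer, rinse and freeze promptly. Cooling and washing limit further labelling.
4. Lyse in RIPA buffer with protease inhibitors, clear by centrifugation and equalise total protein. Save some input from every sample.
5. Capture the biotinylated proteins on streptavidin beads. Wash with detergent, high salt, carbonate and urea solutions to remove proteins that are merely stuck to them.
6. Blot a little input, unbound material and eluate to confirm capture. Exchange the remaining beads into detergent-free buffer, digest with trypsin and submit the peptides.
7. Rank proteins against both controls, correcting for multiple testing. Untagged flies account for endogenous biotinylation and bead binding, while the cytosolic line accounts for general labelling inside the cell.

Treat enriched proteins as candidate neighbours, and follow up the interesting ones with localisation or interaction assays before calling them binding partners.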